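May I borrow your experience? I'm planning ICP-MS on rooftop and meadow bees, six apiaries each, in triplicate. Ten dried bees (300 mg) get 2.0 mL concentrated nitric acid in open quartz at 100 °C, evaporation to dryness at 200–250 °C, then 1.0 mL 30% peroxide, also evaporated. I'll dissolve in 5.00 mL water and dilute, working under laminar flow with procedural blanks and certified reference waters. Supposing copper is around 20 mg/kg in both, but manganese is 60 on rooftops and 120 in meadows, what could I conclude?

On its face, meadow bees carry twice the manganese and about the same copper. Could drying the digests have produced that? I'd worry about volatilising mercury or selenium, but copper and manganese stay put at 250 °C in a nitric digest. Sticking to the vessel is more plausible, since baked nitrates can form oxides that water dissolves poorly, and reference waters wouldn't reveal that. I'd take the residue up in warm dilute nitric acid with a little peroxide to protect the absolute values.

Still, to invent your difference, rooftop digests would have to give consistently half the manganese recovery of meadow digests, with copper recovery matching. With the same tissue, mass and treatment, I see no reason for that. A shared proportional loss leaves the ratio intact.

So average the triplicates and compare six apiaries with six. Provided the gap stands clear of the scatter between apiaries, your reading holds: copper is similar, and manganese is about twice as high in meadow bees, possibly reflecting forage or soil.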